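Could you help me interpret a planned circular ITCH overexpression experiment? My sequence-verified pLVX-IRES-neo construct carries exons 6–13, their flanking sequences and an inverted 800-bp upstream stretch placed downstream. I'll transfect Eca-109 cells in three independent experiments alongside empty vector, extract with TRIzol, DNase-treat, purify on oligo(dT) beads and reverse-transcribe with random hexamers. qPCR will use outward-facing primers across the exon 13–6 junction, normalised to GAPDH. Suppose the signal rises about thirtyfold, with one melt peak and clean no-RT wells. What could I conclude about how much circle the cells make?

The construct first produces a long, capped, polyadenylated transcript. Pairing between the inverted flanks can then promote back-splicing, releasing a circle of exons 6–13 that has no poly(A) tail. TRIzol recovers both circular and linear RNA, and DNase spares both. The oligo(dT) beads, however, retain polyadenylated RNA, so most of the circle leaves in the discarded supernatant and washes. Random hexamers cannot recover it afterwards, while GAPDH mRNA is captured efficiently.

The junction signal must therefore come from whatever stays on the beads. Some may be circle carried over nonspecifically or through A-rich sequence. If the same small fraction survived in both samples, the ratio could track a real increase, but that recovery is uncontrolled and the empty-vector baseline may lie near the detection limit.

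The other source is linear RNA carrying the same junction. Trans-splicing between abundant transcripts, or transcription continuing around the plasmid followed by splicing, can join exon 13 to exon 6 in a polyadenylated molecule. Even as a minor product this could dominate, because the beads enrich it while removing perhaps 90–99% or more of the circle, as a rough estimate. It gives an identical amplicon, so a single melt peak, clean no-RT wells and even junction sequencing would not distinguish it.

The result would show about thirtyfold more junction-containing RNA in the poly(A)-selected fraction, but it would not establish how much circle the cells make, or that circle rose thirtyfold. Repeat the assay on DNase-treated total RNA with random hexamers, omitting the beads. Compare RNase R-treated and mock-treated aliquots, confirming loss of linear ITCH and GAPDH, and normalise using GAPDH from the mock aliquot. A junction-probed northern blot showing an RNase R-resistant species of the expected size would confirm the intended circle, and a standard curve would allow copy-number estimates.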